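Dear colleague,

Can a protein be damaged by the equipment for studying it? In Toxoplasma, a kinase carrying a fluorescent protein and an inducible destruction tag can support gliding so poorly that destroying it changes nothing further. Bulk is probably responsible. Generally, an attachment can use up spare capacity that only a demanding task needs.

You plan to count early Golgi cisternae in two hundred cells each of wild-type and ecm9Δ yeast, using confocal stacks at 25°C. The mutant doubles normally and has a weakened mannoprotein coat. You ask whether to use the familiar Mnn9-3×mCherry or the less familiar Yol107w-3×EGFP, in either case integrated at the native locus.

Your first option also loads a working protein where little may be spare. Mnn9 corresponds to the kinase, and building a wall in this mutant is the demanding task. The tag probably costs a little activity, and you may get no strain at all.

A smaller tag, which helps the kinase, won't rescue your count. Mnn9 and Anp1 are both depleted from the ecm9Δ Golgi, so even a viable fusion could falsely suggest missing cisternae.

Take Yol107w-3×EGFP. You want a marker outside the impaired pathway, and this one is already tolerated in both backgrounds. Check its compartment against Anp1 in wild type. Then compare it with Sec7 in both strains, and measure total and punctate fluorescence before counting.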